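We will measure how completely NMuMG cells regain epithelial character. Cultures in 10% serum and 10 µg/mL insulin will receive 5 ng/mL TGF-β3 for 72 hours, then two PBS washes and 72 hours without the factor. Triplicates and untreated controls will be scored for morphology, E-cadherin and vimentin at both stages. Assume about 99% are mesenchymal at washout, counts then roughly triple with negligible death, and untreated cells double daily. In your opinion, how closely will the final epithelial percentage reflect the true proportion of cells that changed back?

The main alternative to reversion is overgrowth by cells that never converted, and the figures put a ceiling on it. Of 100 cells at washout, about one is epithelial. Doubling daily for three days, it yields eight cells in a final population of about 300, or 2.7%. Even to supply a quarter of the culture, it would need more than six doublings, over twice the untreated rate. Negligible death also excludes enrichment through loss of mesenchymal cells.

A subtler possibility is that cells reverting early leave more descendants than those staying mesenchymal. Washout relieves growth inhibition throughout the culture, however, and reversion occupies much of the three days, leaving limited time for an advantage to build. As a rough illustration, a 1.5-fold advantage in descendants would turn 50% reversion into a 60% score, or 90% into 93%. The counts also constrain this effect when recovery is extensive. A 90% epithelial result leaves only 30 mesenchymal cells, so at least about 70% of the original cells must have produced reverted progeny, even if the others never divided.

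The final epithelial percentage should therefore be a good measure of real reversion, with never-converted cells contributing at most about three percentage points. Unequal growth could add a modest overestimate of the fraction of starting cells that reverted, mainly at intermediate scores. A largely epithelial culture, with junctional E-cadherin restored and vimentin reduced, can be read as showing that most cells changed back.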